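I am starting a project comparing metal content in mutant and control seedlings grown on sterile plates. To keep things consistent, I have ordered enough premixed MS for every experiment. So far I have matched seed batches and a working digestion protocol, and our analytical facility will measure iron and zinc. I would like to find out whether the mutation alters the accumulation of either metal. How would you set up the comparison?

The word "premixed" is what catches my eye. Such products sometimes contain citrate, although the MS formula calls for none. Citrate binds metals, and as little as 50 µM can lower plant iron or produce a zinc difference between genotypes. A consistent supply would simply reproduce that effect each time.

Build your reference medium from the individual MS salts, checking any supplements for citrate. Leave one portion plain, and give two others 0.5 and 1 mL of 100 mM citrate per litre to reach 50 and 100 µM. Match them at pH 5.7. Obtain the premix's complete ingredient list and include it as a fourth condition.

Raise both genotypes on each, and harvest at least three replicates of around 200 seedlings at ten days, plus an older set if you can. Work out mutant divided by control for each metal, then test whether genotype interacts with citrate. Report a difference that needs citrate as conditional, naming the medium and concentration. Little has been tested so far, and this series will show whether your mutant is sensitive.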